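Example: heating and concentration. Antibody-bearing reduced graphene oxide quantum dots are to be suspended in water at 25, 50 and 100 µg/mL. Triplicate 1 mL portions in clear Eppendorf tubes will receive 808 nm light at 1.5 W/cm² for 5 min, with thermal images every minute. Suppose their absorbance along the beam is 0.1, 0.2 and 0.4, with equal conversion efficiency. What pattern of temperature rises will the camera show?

The camera will show greater warming at each higher concentration, with rises in a ratio of roughly 1 : 1.8 : 2.9. Each curve will climb fastest at first, then bend as heat loss grows.

The fraction of light absorbed is 1 − 10⁻ᴬ, which gives 21%, 37% and 60%. With equal conversion efficiency, volume and geometry, the temperature rises follow these fractions. Doubling the concentration gives less than double the heating because particles at the front shade those behind.

Could the water or tube account for the warming? Water absorbs only about 2% per centimetre at 808 nm, and thin, clear polypropylene absorbs very little. Assuming a 1 cm² beam and a 1 cm path, water would take up roughly 9 J of the 450 J delivered, enough to warm 1 mL by about 2 °C before losses. Even the most dilute suspension absorbs about ten times as much light. This small background is common to all the tubes, so it only slightly compresses the ratios, and the increase with concentration belongs to the dots.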